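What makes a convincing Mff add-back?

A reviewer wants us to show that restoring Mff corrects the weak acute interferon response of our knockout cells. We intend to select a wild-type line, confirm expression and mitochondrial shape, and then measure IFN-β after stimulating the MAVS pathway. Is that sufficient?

That design risks a false negative. Stable wild-type Mff can accumulate excess phosphate at its AMPK site, serine 146, leaving it able to divide mitochondria but poor at supporting MAVS. Both your checks could pass while interferon stays low.

Express wild-type Mff transiently, stimulate about a day later, and measure IFN-β mRNA at eight hours against empty-vector controls. If you need stable cells, use non-phosphorylatable S146A, which sacrifices normal AMPK regulation. Validate any wild-type add-back by comparing its phosphorylated-to-total Mff ratio with that of parental cells, particularly as evidence is limited to fibroblasts.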